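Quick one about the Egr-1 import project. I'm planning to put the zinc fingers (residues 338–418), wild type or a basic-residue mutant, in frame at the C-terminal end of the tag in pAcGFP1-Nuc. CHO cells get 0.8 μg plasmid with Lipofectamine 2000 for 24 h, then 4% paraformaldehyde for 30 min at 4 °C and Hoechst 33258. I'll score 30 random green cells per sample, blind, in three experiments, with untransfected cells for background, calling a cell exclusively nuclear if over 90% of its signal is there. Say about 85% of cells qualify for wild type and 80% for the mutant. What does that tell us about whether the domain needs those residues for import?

The interpretation depends on whether anything besides the zinc fingers can put this fusion in the nucleus. AcGFP1 itself is about 27 kDa and diffuses through nuclear pores, but ordinarily spreads through both nucleus and cytoplasm. That alone would not place over 90% of the signal in the nucleus in most cells.

The tag in pAcGFP1-Nuc, however, carries three tandem copies of the SV40 large T antigen nuclear localisation signal at its C terminus, because the vector is designed as a nuclear marker. An in-frame fusion retaining those signals will be imported efficiently whatever the Egr-1 segment does. Even a mutant with no import activity of its own should score as strongly nuclear, as should the empty vector. Untransfected cells only establish background fluorescence and would not expose this problem.

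Size becomes relevant once those signals are removed. A single GFP plus these 81 residues is roughly 36–37 kDa, still small enough to enter passively. The zinc fingers could then hold it in the nucleus by binding DNA, and a basic-residue mutation could weaken that retention and be mistaken for an import defect.

The 85% and 80% scores therefore say essentially nothing about whether the domain needs those residues, since both are expected from the vector's own signals. Reclone into a vector without a localisation signal, such as pAcGFP1-C1, preferably enlarging the reporter with GST and tandem GFP to restrict diffusion. Compare reporter alone, wild type and mutant, keeping pAcGFP1-Nuc as a positive control. If the enlarged reporter is cytoplasmic, wild type makes it nuclear and the mutant fails to do so, that would support a requirement for those residues in import.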